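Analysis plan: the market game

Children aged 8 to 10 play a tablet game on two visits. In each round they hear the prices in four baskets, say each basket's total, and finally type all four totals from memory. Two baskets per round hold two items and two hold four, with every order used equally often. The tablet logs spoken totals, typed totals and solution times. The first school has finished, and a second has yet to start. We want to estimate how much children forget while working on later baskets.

The analysis must separate the size of the basket that produced a total from the sizes of later baskets. Children tend to recall answers to multi-step sums less well, even though retention starts only once the answer exists. In our rounds, totals followed by more large baskets come more often from small ones. Plotting recall against delay would therefore give easier totals the longer waits, hiding or reversing forgetting even within one position.

1. At the second school, we will assign each basket's size independently, allowing zero to four large baskets per round. A fixed count cannot separate preceding, own and subsequent sizes. Orders will be counterbalanced across visits because practice can improve recall.

2. A typed total will count as correct if it matches what the child said, even when the addition was wrong.

3. We will tabulate recall by position, own basket size and number of later large baskets. Delays will be compared only where position and own size match. For the first school, this leaves contrasts at positions two and three, which assume that preceding sizes have no effect.

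4. With position categorical, we will fit:

   logit(P correct) = child intercept + position + visit + b × own basket is large + d × later large baskets

   We will report b as the cost of a total's own calculation and d as forgetting. Substituting logged subsequent solution time will give a rate per second.

5. We will refit without b. Movement of d toward or above zero will suggest masking.

6. We will check whether errors match running subtotals more often than equally close numbers. Competition from subtotals is a plausible but untested explanation of the cost.

7. We will inspect estimates by position and visit before pooling, since order effects may differ.

The report will describe d as the combined effect of time and interference, which this game cannot distinguish.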